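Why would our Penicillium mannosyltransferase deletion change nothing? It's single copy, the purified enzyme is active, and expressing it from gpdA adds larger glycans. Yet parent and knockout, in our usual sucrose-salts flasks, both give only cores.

My best bet is that the native gene is silent in sucrose-salts, so your parent is effectively a knockout already. The gpdA result shows that the enzyme can find its donor and acceptor in the cell when expressed.

Run RT-qPCR on the parent from your usual flasks, with the gpdA strain as the positive control and the knockout as the negative.

- If transcript is scarce, look for an inducing condition. Try rich medium, a plant carbon source such as bran, nitrogen or phosphate limitation, 0.6 M KCl and sporulating surface cultures, sampling at about two and five days. Public RNA-seq for your species could shorten that list.
- If transcript is plentiful, there may be too little protein. Tag the native copy at the C-terminus, away from any N-terminal Golgi anchor, and blot across those conditions.
- If protein is present, it may normally modify only a few substrates that your preparation misses. Profile wall and secreted proteins separately, including O-glycans.

Once you find expression, compare parent and knockout under that condition, and confirm any difference by complementing with the native promoter. Include a medium blank, because yeast extract can contribute mannans. If nothing induces it, you can still report a functional enzyme with no detectable contribution under the conditions tested.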